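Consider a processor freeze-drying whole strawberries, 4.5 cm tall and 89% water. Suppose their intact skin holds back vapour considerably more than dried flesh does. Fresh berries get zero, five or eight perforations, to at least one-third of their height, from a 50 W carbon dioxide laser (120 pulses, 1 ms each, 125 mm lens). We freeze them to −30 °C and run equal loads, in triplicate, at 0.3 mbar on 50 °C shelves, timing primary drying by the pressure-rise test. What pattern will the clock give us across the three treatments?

During primary drying, ice sublimes at a retreating front, and the vapour must cross both dried flesh and skin. Since the skin is the greater barrier, a channel through it gives vapour a bypass, fed by the surrounding porous flesh.

We might wonder whether the laser would char these channels shut. Each hole receives about 6 J, roughly enough to vaporise two cubic millimetres of tissue, and at 89% water most of that energy leaves as steam, which clears the channel as it forms. Any scorched lining will be thin and brittle, and it would have to form an unbroken seal along at least 1.5 cm of wall to cancel the benefit. We can expect the holes to vent.

The clock will therefore show the longest primary drying for unperforated berries, a clearly shorter time with five holes, and probably the shortest with eight. The step from five to eight will be smaller, perhaps within the scatter of our triplicates, because once the skin is bypassed, heat supply and flow through the flesh increasingly set the pace.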